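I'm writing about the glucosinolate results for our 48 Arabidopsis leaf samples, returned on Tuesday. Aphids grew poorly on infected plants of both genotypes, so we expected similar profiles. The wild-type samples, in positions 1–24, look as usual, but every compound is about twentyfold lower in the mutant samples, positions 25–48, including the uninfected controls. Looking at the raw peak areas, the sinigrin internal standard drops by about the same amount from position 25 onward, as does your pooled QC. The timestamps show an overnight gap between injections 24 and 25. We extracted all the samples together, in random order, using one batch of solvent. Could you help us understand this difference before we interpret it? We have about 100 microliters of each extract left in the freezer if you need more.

The twentyfold drop almost certainly arose during our analytical run, so please don't interpret it as a mutant phenotype. The pooled QC is the same material at every injection, and it fell along with your internal standard straight after the overnight gap. That, together with your randomised extraction, clears your sample preparation. Unfortunately, the run order put the break exactly between the genotypes.

The likeliest cause is a loss of detector sensitivity on restarting, such as a poor spray or changed source settings in the mass spectrometer. The other main candidate is under-injection, from air in the autosampler, a partly blocked needle or a changed injection volume. Degradation overnight is unlikely to lower every compound equally. We'll check the logs and inject a fresh standard. Weak background ions as well as a weak standard would point to the source, which we'd clean and retune, whereas a normal background would send us to purge and check the injector.

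For a provisional look, divide each peak area by the sinigrin area from the same injection, which should remove most of the difference. If the reported values still show the full drop, we need to check whether that correction was applied. I wouldn't publish the corrected figures, because minor compounds may now be below the quantification limit and the loss may differ somewhat between compounds. The comparison of infected and uninfected wild type should stand, provided the QCs were stable through that half.

The proper fix is to rerun all 48 in one uninterrupted, randomised sequence once the response is restored, with fresh calibration standards and a pooled QC every six to eight injections. Please send 30 microliters of each extract on dry ice, mixed well after thawing, and keep the rest frozen. That is enough with low-volume inserts, and there is no need to re-extract. Include the genotype and infection status of each tube so we can balance all four groups across the run.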